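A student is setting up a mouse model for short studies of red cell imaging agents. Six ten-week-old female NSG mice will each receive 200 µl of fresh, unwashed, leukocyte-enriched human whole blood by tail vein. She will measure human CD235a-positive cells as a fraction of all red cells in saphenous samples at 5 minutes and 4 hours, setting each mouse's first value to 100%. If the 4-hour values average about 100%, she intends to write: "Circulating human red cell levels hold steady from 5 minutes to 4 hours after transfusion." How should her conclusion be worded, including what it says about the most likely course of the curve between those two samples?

Normalising to an early sample comes from survival measurements on compatible red cells, which mix within minutes, remain in circulation and then leave irreversibly. Their curve can only fall, so equal endpoints imply a flat line. We need to know whether human cells in a mouse behave that way.

NSG mice lack lymphocytes and antibodies, but retain macrophages, neutrophils and early complement components, and ordinarily clear human red cells quickly. Human cells are also larger than mouse cells, and here they arrive with plasma and extra leukocytes in a bolus exceeding a tenth of the blood volume. Some could well be held in the lung, liver or spleen at five minutes and released later. Our 100% would then lie below the true peak.

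Could the measurement itself mislead us? Using a fraction of red cells largely removes plasma volume effects, and two small bleeds remove both species together. Human antibodies might destroy some mouse cells, but masking a large human cell loss would take massive haemolysis. The dose should supply roughly a tenth of circulating red cells, so counting noise matters little unless most vanish immediately.

That leaves us weighing two histories. A plateau requires almost no clearance of foreign cells for four hours. A rise and fall requires early trapping, followed by release that clearance eventually overtakes. The second needs some coincidence in timing, but fits this host better, and would change the signal during an imaging session. Six mice sampled at the same two times cannot distinguish them.

She should write: "The human fraction of circulating red cells was similar at 5 minutes and 4 hours. Intermediate levels were not measured and cannot be assumed steady; they most likely rose above the 5-minute value and then declined, as temporarily sequestered cells were released and cleared." We are sure that stability is unproven, but only modestly confident of that shape.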